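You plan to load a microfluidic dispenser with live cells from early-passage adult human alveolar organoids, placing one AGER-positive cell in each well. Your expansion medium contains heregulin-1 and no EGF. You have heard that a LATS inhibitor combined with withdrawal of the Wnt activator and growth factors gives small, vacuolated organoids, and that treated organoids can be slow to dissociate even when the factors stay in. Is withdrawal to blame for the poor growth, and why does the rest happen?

Yes, withdrawal causes the poor growth. It is also the leading suspect for the unhealthy, vacuolated appearance. Why the organoids hold together so firmly is less clear, with LATS inhibition and the AT1-like state each being a possible alternative to withdrawal. They become compact in both media and can require up to 30 minutes in enzyme.

The dispenser needs live singlets, so strong staining in an intact organoid is not enough. After 10 days of expansion, give the inhibitor for 7 days with all the factors present, feeding every 2–4 days. This induces AGER and preserves growth, although SFTPC-positive cells remain and most recovered cells are transitional.

Try warm TrypLE, pipetting and examining the sample at 4-minute intervals, and quench with cold medium when it is mostly single cells. The most mature cells could be lost along the way, so compare AGER staining in the suspension and in undigested domes. Use complete medium, and commit to a plate count only after measuring viability and live AGER-positive singlets per dome.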